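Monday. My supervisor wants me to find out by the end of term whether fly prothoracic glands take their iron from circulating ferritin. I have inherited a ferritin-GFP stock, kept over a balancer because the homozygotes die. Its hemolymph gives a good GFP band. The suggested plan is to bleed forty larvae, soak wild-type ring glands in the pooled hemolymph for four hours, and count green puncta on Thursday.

The dead homozygotes are the clue. My donors must also make untagged subunits, so each cage probably has just a few GFPs around thousands of iron atoms. Three tags divided by 3,000 atoms is 1:1,000, where tagged transferrin manages 1:1. The GFP could get in the receptor's way, too. I cannot confirm either suspicion, but a blank Thursday would tell me nothing.

Better to watch the iron take effect. My first job is the cross for gland-specific AGBE knockdown, giving me starved glands whose trafficking still works. They will spend 24–48 hours in Schneider's medium with hemolymph from larvae fed either iron or chelator. I want their red ultraviolet-excited glow and their Alas levels both lower than in plain medium. Fat body co-culture will show that they can respond.

I will believe ferritin is involved if only iron-fed donors rescue, transferrin-1 knockdown donors still do, and ferric ammonium citrate cannot substitute. The knockdown donors' fat bodies must fail, or transferrin may remain. Afterward I will inject loaded, empty, and denatured ferritin as a cross-check. None of this will prove that healthy glands endocytose it.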